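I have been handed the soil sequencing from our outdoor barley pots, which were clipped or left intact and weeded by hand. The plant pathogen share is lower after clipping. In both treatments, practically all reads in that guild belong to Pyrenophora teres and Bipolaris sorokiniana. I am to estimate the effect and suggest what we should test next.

This total misleads when the change comes from a fungus living on an overlooked plant, such as moss, which hand weeding leaves behind. Even absence from unplanted pots would not exclude that, and I would need to refit without the fungus. Here, though, the guild consists of the agents of net blotch and spot blotch, both established barley pathogens. The total therefore concerns the right host. I will model the share against clipping as usual, report the effect with its confidence interval, and suggest testing tissue supply and induced defences.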